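Edit a bacterium's anti-phage genes, see protection vanish, and you might think you had hit something essential. Yet the DNA carrying those genes can acquire unrelated damage while being multiplied in a standard laboratory strain. Possibly the intact system hurts that host, so bacteria with faulty copies prosper.

The opposite mistake awaits people studying self-copying viral RNA. A defective mutant can appear perfectly fit because, within days, the normal sequence has replaced it, probably by mutating back. Either way, multiplication has quietly changed the thing being tested.

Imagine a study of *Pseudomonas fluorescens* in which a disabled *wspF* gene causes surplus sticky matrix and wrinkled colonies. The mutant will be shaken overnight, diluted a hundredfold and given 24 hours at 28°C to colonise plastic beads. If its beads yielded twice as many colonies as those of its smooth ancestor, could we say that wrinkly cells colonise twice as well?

Once more, something disadvantaged has to reproduce before it is measured, and descendants free of the disadvantage can pull ahead. Making surplus glue is the drag here, and smooth offshoots are the counterparts of the faulty DNA and restored RNA. Including them credits wrinkly cells with colonies that aren't theirs.

One might expect the bead to keep only the sticky type. In fact, 20–40% of the recovered colonies can be smooth after this brief routine, probably because further mutations turn matrix production down. Evidence for that range is limited, but it would shrink a twofold lead to between 1.2- and 1.6-fold.

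Before making the claim, start three or more cultures from separate wrinkly colonies. Break up clumps, and plate both what goes into each tube and what comes off its bead. Count smooth and wrinkly colonies separately, and publish both proportions beside the total.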